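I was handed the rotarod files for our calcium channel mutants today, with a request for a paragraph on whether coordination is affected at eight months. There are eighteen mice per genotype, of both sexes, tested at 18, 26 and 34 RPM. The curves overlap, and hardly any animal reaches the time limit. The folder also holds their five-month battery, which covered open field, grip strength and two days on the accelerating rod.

My first impulse is to write "coordination is normal", but those two days on the rod count as training. Latency reflects learned skill as well as coordination, so a clumsy mutant that learns could have closed the gap. Does it help that the controls practised too? It does not, because they may have gained less. Nor do the fast speeds and lack of a ceiling settle it. I cannot assume that three months erased the skill, although the evidence on how long masking lasts is thin.

I will list each animal's earlier trials and ages, then ask whether we have untested eight-month-old littermates to run at the same speeds. If we have none, I will put this cohort on a rapidly reversing rod and repeat the fixed speeds that week, so that ageing cannot explain a difference between tasks. I will plot by trial and sex before pooling.

A deficit only on reversals would suggest compensation, though that task is also harder. Today's paragraph will say: "Latencies did not differ detectably in mice with previous accelerating rotarod experience; a deficit compensated by training remains possible."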